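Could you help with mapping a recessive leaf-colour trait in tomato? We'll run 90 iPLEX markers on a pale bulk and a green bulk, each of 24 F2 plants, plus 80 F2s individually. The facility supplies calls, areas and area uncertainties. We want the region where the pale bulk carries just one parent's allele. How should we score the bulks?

Your target lies at the very end of a proportional scale. That end is hard to reach when a measurement gives small positive values for things that are absent. iPLEX often does this for missing alleles, probably through baseline noise. A fully linked marker could therefore seem to include recombinants, and rank below a cleaner marker farther away.

For bulks and single plants, take area minus area uncertainty for each peak before computing the proportion. Omit assays totalling less than about 3, and raise other negative values to zero. Check your plots: homozygotes should bunch together, with heterozygotes almost unmoved.

Next, find each marker's three genotype means from the individual F2s, call them 0, 0.5 and 1, and interpolate the bulks between them, clamping at the ends. Heterozygotes alone won't do, since a bulk reading 0.75 is completely fixed if that is where the homozygotes sit.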